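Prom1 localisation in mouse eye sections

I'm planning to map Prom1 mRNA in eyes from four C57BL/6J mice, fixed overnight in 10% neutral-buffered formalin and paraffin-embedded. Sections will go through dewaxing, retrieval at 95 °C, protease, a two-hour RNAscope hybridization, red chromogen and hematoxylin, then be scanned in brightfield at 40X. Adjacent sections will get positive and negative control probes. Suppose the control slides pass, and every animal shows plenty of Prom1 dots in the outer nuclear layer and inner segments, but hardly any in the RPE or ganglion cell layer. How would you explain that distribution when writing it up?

What does the scanner actually detect? It records transmitted light, so a red dot is visible only where the surrounding tissue lets enough light through. That works in the neural retina, and abundant signal in the outer nuclear layer and inner segments fits photoreceptors making Prom1 for outer segment disc formation.

But C57BL/6J mice are pigmented, and their RPE is a thin layer packed with melanosomes. Melanin survives paraffin processing, retrieval and protease, and absorbs across the visible spectrum. To mislead me, it would have to conceal most of the dots in those cells. That seems quite plausible, since the granules are roughly a micrometre in size, similar to the dots, and overlap through the section's thickness. A few dots might show over nuclei or clearer basal cytoplasm, but an RPE with modest expression could look much like one with none.

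Do the controls rescue this? A clean negative control says nothing about hidden signal, and a positive control can pass on the strength of the neural retina. I would need to see a similarly abundant control transcript clearly within the pigmented cytoplasm. Agreement across four mice doesn't help, because all share the pigment. The ganglion cell layer has no melanin, so with positive-control dots visible there, I can trust its low count.

I would write that Prom1 mRNA is abundant in photoreceptors and low or undetectable in the ganglion cell layer, while RPE expression could not be reliably assessed because melanin obscures the chromogen. I wouldn't call the distribution photoreceptor-specific. To settle the RPE, I would repeat the assay in albino eyes, such as B6 albino, or use melanin bleaching validated to preserve the signal. Far-red fluorescent detection could also help, with a positive control checked within the RPE itself.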